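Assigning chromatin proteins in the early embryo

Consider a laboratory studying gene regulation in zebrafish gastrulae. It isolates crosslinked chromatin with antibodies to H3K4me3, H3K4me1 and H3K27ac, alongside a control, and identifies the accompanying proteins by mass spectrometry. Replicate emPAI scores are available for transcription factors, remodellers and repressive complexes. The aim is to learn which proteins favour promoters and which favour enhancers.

A table based only on the higher H3K4 score risks placing PRC2 at enhancers when it actually surrounds repressed promoters. A pulldown reports marks across a protein's entire territory, and broad Polycomb territories can carry similarly little H3K4me3 and H3K4me1. The scores nearly tie, with PRC2 tending toward H3K4me1. Replication simply reproduces the error.

Average the replicates, keep proteins at least fivefold above control, and list provisional calls with their H3K4me3/H3K4me1 ratios. Then mark all PRC1 and PRC2 subunits as unreliable, regardless of direction. Their enhancer calls may signify binding around repressed promoters. Other near ties remain ambiguous.

For proteins with emPAI of roughly 0.1 or more, H3K27ac divided by the larger H3K4 score ranks activity. A low value supports, but cannot prove, the repressed-promoter reading of a near tie.

Because this pattern is known from mouse stem cells, verify it in fish. Correlate binned ChIP-seq signals with each mark, examine full domains and their flanks, derive a cutoff from the miscalls, and state each class's accuracy with and without Polycomb.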